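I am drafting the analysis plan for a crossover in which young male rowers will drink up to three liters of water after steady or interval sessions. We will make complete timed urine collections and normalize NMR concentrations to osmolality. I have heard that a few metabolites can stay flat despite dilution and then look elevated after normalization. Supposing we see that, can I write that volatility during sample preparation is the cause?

No, volatility can be offered only as one possibility, since background or contamination could leave the same flat trace. You can state outright that dividing a dilution-independent reading by osmolality makes it follow the reciprocal. A fourfold fall in osmolality creates a false fourfold rise, and sessions with different osmolalities are biased in the same way.

Put these checks in your plan. Inspect the weakest peaks, because this much water can make around a third of targeted analytes unreliable. Plot raw concentrations against osmolality on log axes, pooled and by session and time, looking for slopes near one. Run water blanks and serially diluted pooled urine, whose normalized values should be steady.

Start by excluding broadly unreliable analytes and those both narrow in range and independent of osmolality. Where one dilutes properly but is flat in the rowers, first look for a real rise in its excretion, concentration times volume. Compare excretion between sessions at matching intervals too. It yields fewer significant differences without refuting the others.

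Report the flat readings and your exclusions, and list all three explanations as possibilities.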